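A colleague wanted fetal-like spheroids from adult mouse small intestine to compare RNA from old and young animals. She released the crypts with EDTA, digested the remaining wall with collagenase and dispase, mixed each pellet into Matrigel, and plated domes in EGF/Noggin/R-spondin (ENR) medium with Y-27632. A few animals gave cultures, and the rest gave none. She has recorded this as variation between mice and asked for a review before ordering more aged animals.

Change the seeding before ordering mice. When this digest is mixed straight into gel, expect only about a third of animals to yield spheroids, so the blanks say little about age. Cells allowed to attach on top of gel first should grow from most or all mice.

Set 150–200 µL Matrigel in each well of a 24-well plate at 37°C. Resuspend the washed pellet in liquid ENR and spread about 250 µL on each gel. Leave it for one hour at 37°C in 5% CO2. Gently remove the liquid and unattached material, cover with 100–150 µL Matrigel, and let it set. Add 500 µL ENR with 10 µM Y-27632. After 48 hours, change to basal medium (Advanced DMEM/F12 with antimicrobials), feed every other day, and look for clear cysts around day six.

Putting a gel layer beneath the present domes would not supply the missing step, because the cells would still be suspended. The evidence comes from one laboratory, so first divide a few digests between both formats, which will also show how many wells are needed.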